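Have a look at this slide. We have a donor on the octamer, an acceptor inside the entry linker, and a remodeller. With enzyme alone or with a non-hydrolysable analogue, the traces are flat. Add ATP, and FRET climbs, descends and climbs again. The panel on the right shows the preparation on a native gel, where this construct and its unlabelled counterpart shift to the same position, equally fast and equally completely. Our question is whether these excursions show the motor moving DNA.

A hasty verdict of "dye artefact" would throw away good evidence of sliding. You might be tempted, because a dye entering the core can sometimes hinder movement and let the DNA slip back. Binding without ATP can also produce a partial rise and frequent resets. Support for obstruction is narrow and laboratories have had differing results, so check it on any entry-labelled construct of your own.

But look again at the right-hand panel. An obstructing label should make the nucleosome slide less well than its unlabelled partner, and this one keeps pace. The flat traces likewise leave nothing for binding to explain.

So we take the usual reading, which is that the rises report ATP-driven translocation. Choose one octamer labelling class, discard blinking and bleaching, and calculate FRET as corrected acceptor intensity divided by the sum of donor and acceptor intensities. Then measure the height and duration of each excursion. The descents can reasonably be read as real reversal or as travel beyond the octamer dye. Keep both in your report, since either would increase the distance between the dyes.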